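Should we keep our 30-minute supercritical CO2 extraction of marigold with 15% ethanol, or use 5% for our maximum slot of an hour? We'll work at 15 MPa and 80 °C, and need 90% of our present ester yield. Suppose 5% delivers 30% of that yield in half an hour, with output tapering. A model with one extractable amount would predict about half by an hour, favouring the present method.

Your forecast locks the final amount, so any mistake there is pushed into the rate and then into the extrapolation. Weaker fluid can in fact level off lower, leaving less to gain from time than such a model promises. Elsewhere it eventually nearly catches up. With evidence that mixed, check the weaker condition's own curve whenever a choice depends on its plateau.

For the error to change your choice, though, the true yield would have to reach 90%. Since output is tapering, the second half-hour cannot deliver more than the first, which limits you to 60%. A lower plateau would only widen the shortfall.

The simple model is adequate for this decision, and no further runs are needed. Keep 15% ethanol for 30 minutes.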